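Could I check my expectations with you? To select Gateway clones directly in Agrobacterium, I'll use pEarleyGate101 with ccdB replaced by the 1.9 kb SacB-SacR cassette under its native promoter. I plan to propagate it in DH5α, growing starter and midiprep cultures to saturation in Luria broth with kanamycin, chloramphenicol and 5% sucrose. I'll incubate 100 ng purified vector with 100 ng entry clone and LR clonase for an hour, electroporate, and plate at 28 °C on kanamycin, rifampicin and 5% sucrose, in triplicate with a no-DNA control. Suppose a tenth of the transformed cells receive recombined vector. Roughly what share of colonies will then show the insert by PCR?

SacB makes levansucrase, which turns sucrose into a product that is toxic to many Gram-negative bacteria. Its native promoter works in E. coli too, so DH5α carrying your intact vector will be sucrose-sensitive. That makes me stop at the 5% sucrose in your starter and midiprep cultures. Could the cassette be lost there? Ordinarily, spontaneous sacB mutants are too rare to matter, but you would be selecting for them through two rounds of growth to saturation. Salt in the broth may soften the killing, though the mutants should still take over. Chloramphenicol won't protect you, since a point mutation or insertion element in sacB leaves that resistance intact.

So your midiprep will probably be mostly vector with dead sacB. It can still recombine, because its att sites should generally be intact, but the unrecombined copies will now let Agrobacterium grow on sucrose. If a tenth of the transformants receive recombined vector, I'd expect roughly 10% of colonies to show the insert, where working counterselection would have given you nearly all. The no-DNA plates will look clean and the triplicates will agree, so neither will warn you.

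Go back to a stock that has never seen sucrose and grow it with kanamycin and chloramphenicol only. Then electroporate some unreacted vector and plate with and without sucrose. You want colony numbers to fall by orders of magnitude on sucrose before using that prep for LR.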